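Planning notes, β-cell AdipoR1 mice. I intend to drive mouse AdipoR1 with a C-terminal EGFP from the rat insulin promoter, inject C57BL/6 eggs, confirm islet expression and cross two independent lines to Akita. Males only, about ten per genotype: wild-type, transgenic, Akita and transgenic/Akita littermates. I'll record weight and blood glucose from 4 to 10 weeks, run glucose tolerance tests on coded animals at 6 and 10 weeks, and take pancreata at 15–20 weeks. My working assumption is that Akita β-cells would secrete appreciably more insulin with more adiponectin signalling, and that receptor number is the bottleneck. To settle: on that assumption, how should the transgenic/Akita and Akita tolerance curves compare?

Let's start with what the curve measures. Blood glucose reflects the injected load and liver output, less tissue uptake and urinary loss. Akita males are short of insulin because misfolded proinsulin damages their β-cells, so appreciably more secretion should speed clearance. We can check against the weight records that a difference isn't simply body size, and agreement between two lines makes an insertion effect unlikely. If the extra receptor did nothing, the two Akita curves would overlap.

Could the tag produce that overlap? AdipoR1 has its C-terminus outside the cell, so EGFP sits on the side where adiponectin approaches, and green islets prove expression without proving function. However, the cytoplasmic N-terminus that recruits APPL1 is untouched, and the native receptors remain. To erase the benefit, the fusion would have to be nearly inactive or obstruct those receptors, since a partly active one expressed in excess still adds signalling. We have no particular reason to expect so complete a failure, although we would check adiponectin responses in isolated islets before trusting a negative result.

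Could the measurement hide a difference? Many handheld meters stop at about 600 mg/dL, which Akita males can exceed after a glucose load, particularly at 10 weeks. That could clip both peaks, but fasting and late values should be more informative, and assaying diluted plasma for any over-range samples removes the problem.

On your assumption, then, we expect the transgenic/Akita curve to lie below the Akita curve in both lines, with a lower peak, a faster decline and a smaller area under it. It should still lie above wild-type, because the folding defect remains. The gap may narrow by 10 weeks as β-cells deteriorate, and plasma insulin during the test would confirm that secretion explains it.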